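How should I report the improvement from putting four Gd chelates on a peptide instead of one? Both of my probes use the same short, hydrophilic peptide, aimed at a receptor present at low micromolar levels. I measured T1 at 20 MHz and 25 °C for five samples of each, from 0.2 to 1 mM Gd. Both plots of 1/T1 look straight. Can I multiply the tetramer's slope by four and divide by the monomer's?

That ratio could understate the tetramer's advantage at your receptor's concentration, perhaps by as much as half. A peptide with one chelate can apparently cluster as concentration increases, slowing its rotation and inflating its relaxivity. Over a fivefold range the plot can still look straight, while the strongest samples pull the slope upward.

Widen both series to run from 0.02 to about 2.5 mM, using assayed Gd concentrations. Convert each reading separately with r1 = [1/T1 − 1/T1(buffer)]/c, where T1 is in seconds and c is in mM Gd. Repeat the blanks and the most dilute tubes, then plot r1 with error bars on a logarithmic concentration axis.

Keep your slopes only if those plots are flat. Otherwise, take the dilute plateaus, calculate 4 × r1(tetramer)/r1(monomer), and state the concentrations used. If r1 is still falling at your lowest reliable point, call that value a probable upper bound.

Support for clustering is indirect and limited to a few compounds, so check both probes. The ratio applies in buffer and may change on receptor binding.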